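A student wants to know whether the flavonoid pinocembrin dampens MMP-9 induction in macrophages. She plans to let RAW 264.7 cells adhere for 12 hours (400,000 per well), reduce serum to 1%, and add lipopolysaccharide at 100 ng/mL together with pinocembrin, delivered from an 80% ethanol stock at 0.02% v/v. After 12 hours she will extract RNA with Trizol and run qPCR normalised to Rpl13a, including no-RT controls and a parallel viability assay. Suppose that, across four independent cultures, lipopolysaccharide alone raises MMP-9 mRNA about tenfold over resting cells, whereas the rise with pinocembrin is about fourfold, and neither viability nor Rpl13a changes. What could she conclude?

The first thing I ask is what separates the two stimulated groups besides pinocembrin. As described, only the treated wells receive ethanol, so any solvent effect would not cancel, and ethanol can dampen responses to lipopolysaccharide. However, 0.02% of an 80% stock gives 0.016% ethanol, or roughly 3 mM. Appreciable suppression generally takes tens of millimolar or more, and here the solvent would have to remove about 60% of the transcript to explain the result. I find that very unlikely. Matching the ethanol in the control wells is easy and worth doing, but I would not expect it to change the answer.

Next I wonder whether the drop could reflect sick cells or a shifting reference, particularly in 1% serum. Both groups share that medium, though, and viability is unchanged. Rpl13a would have to rise about 2.5-fold, or 1.3 cycles, to create this difference through normalisation, and it has stayed put.

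I think she can conclude that pinocembrin, at the dose tested, dampens the induction of MMP-9 mRNA by lipopolysaccharide in RAW 264.7 cells at 12 hours, without detectable toxicity. Going from tenfold to fourfold means about 60% less transcript, or about two-thirds less induction above the resting level. Whether secreted MMP-9 protein or activity also falls, and by what mechanism pinocembrin acts, are separate questions.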